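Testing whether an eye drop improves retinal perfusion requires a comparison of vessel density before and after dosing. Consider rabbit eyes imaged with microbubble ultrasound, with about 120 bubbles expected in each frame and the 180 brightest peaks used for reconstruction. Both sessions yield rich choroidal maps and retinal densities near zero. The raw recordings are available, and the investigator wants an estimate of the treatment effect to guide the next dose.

The effect cannot be estimated until those near-zero densities are verified. A detection limit can erase a faint layer even when it exceeds the bubble count, probably because clutter and noise outrank dim bubbles. Reprocess both sessions, changing only the limit by removing it. Coherent retinal vessels exceeding the vitreous background reveal a processing loss.

These diagnostic maps contain false localizations. Before comparing densities, register the frames, filter out tissue clutter, and subtract the standard deviation of vitreous intensity. Then localize and track without a restrictive limit, treating both sessions alike and confirming that the vitreous stays nearly empty.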